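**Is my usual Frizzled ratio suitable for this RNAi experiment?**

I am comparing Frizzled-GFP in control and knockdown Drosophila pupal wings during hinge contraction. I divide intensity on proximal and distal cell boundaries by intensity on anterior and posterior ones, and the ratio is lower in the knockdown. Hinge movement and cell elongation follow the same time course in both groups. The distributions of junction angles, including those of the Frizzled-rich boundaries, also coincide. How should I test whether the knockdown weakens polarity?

**Top answer**

Your ratio is suitable. Scores tied to an anatomical axis become ambiguous when one group is deformed differently, because a pull can turn enriched boundaries into or out of an orientation class. The score then changes even though no boundary has gained protein. In that situation you would need each cell's polarity amplitude, independent of direction, and a separate analysis of alignment.

Your wings, however, deform alike, and their Frizzled-rich boundaries point the same ways. Whatever imperfect alignment takes from one group's score, it takes from the other's too. Carry on as follows.

1. Match wings by developmental stage, temperature and blade region, since polarity varies with age and position.
2. Use the same Frizzled-GFP copy number and microscope settings throughout. Subtract background consistently, because leftover background pushes ratios towards one.
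3. Measure mean intensity along each boundary, so that long boundaries do not look richer simply through their length.
4. Apply identical angle classes to both groups. For example, count boundaries lying more than 45° from the proximodistal axis as proximal or distal, and the rest as anterior or posterior.
5. Divide the first class's mean by the second's for each wing and stage. Use one wing per pupa as your replicate, since neighbouring cells are not independent.
6. Report the difference between groups with its confidence interval. Show overall junctional intensity too, so readers can see whether protein levels also fell.

A reliably lower ratio then supports weaker polarised enrichment in the knockdown.

Experience of how tissue forces affect these measurements differs from lab to lab. Include your angle distributions in the figure, and check that they still agree if you add later stages or another RNAi line.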